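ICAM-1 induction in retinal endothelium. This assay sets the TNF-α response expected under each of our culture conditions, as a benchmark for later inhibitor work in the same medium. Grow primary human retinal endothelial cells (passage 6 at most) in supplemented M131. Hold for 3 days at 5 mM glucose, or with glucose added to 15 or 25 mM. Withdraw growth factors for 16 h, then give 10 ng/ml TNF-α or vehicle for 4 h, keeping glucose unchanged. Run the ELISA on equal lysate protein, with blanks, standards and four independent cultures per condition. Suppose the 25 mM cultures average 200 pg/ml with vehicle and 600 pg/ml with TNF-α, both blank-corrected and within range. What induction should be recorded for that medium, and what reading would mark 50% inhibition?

Let's put the two readings side by side and ask what separates them besides TNF-α. Both come from cells held at 25 mM glucose, deprived of growth factors for the same time and assayed at equal protein. The added glucose raises osmolarity by roughly 20 mOsm/l, so we would need a mannitol control to attribute a difference from the 5 mM cultures to glucose itself. Here, though, both arms share that osmolarity, as will the inhibitor experiments. Any effect it has on responsiveness belongs in our benchmark.

Next we compare lysate with the ELISA standards. If the lysate reduces recovery by a constant proportion, that cancels in the ratio. An additive lysate background missed by the blank would not cancel: a hypothetical 50 pg/ml would make the true ratio 550/150, or about 3.7. But that would be a quarter of the basal signal, and nothing suggests so much background in a specific ELISA on cells that normally express some ICAM-1. It would also drop out when we subtract vehicle, leaving the halfway reading unchanged.

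So we record a threefold induction in the 25 mM medium, a net increase of 400 pg/ml at this protein loading. Half inhibition removes half of that increase, giving 200 + 200, or a reading of 400 pg/ml, which is twice vehicle. In later runs, we take the same midpoint between that run's vehicle and TNF-α controls.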